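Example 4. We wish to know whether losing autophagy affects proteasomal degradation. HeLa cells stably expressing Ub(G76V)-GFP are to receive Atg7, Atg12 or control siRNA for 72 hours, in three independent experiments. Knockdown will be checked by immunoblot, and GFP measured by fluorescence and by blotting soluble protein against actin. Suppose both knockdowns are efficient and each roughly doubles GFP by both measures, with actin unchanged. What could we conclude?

Let's start with what sets the GFP level. The uncleavable ubiquitin marks the reporter for rapid proteasomal destruction, so its abundance reflects synthesis divided by clearance. Could we be removing a direct autophagic route for the reporter? To double its level that way, autophagy would have to provide about half of its normal clearance. As rough figures, this reporter has a half-life of tens of minutes to an hour or two, while basal autophagy removes about one percent of cytoplasm per hour. Its ubiquitin could attract autophagy receptors, but a soluble protein so efficiently captured by proteasomes is unlikely to lose half its flux to them.

Now we can go through the handling. Transfection lipid and duplex RNA can stress cells, but the control receives both, and two different targets giving the same result make a sequence-specific off-target effect unlikely. Autophagy-deficient cells might be larger or more autofluorescent, but that would not double a GFP band relative to actin. Extraction discards insoluble material, so the blot alone could reflect a change in solubility, but the matching fluorescence argues against that.

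That leaves synthesis. Both knockdowns would have to double reporter production from a constitutive promoter. We haven't excluded this, but we have no particular reason to expect so large a change. Reporter mRNA or a cycloheximide chase would check it directly.

We can reasonably conclude that losing autophagy impairs clearance of this substrate through the ubiquitin-proteasome pathway, by roughly half if synthesis is unchanged. That does not locate the defect in the proteasome's catalytic core, since slower ubiquitination or substrate delivery would give the same result.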